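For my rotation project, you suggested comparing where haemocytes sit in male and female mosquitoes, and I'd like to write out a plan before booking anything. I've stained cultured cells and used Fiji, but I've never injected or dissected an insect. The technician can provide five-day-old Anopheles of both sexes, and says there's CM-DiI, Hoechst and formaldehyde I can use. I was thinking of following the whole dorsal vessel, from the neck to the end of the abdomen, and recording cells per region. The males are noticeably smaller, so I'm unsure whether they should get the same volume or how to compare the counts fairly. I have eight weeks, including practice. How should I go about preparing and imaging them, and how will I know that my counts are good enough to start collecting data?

Make the abdomen your main comparison and treat the thorax as a pilot, as the deep aorta may be inaccessible. Image the thorax and first abdominal segment before any cutting, because damaged flight muscle takes up CM-DiI and hides nearby cells, and fixation may not prevent this.

Cold-anaesthetise the mosquitoes and inject freshly mixed 75 µM CM-DiI with 0.75 mM Hoechst in PBS shallowly into the side of the thorax, away from your counting areas. Start with 0.2 µl for females and scale by body mass for males, probably to about half. Use the mix within minutes, as it precipitates. After 20 minutes at 27°C, chill again, restrain dorsal side up with the wings aside and thorax uncompressed, and image those front regions through the cuticle. Then inject 16% formaldehyde in a hood and wait 10 minutes. Detach the abdomen, open its sides, rinse and mount the dorsal half in aqueous medium for the remaining segments.

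Take z-stacks and use Fiji's Cell Counter on red cells with nuclei, excluding the much larger pericardial cells. Report counts per segment, per area and as proportions, with wing length as a size measure.

Allow three weeks for practice, starting with females, three for collecting 15 to 20 per sex across three cohorts, and two for analysis. Start collecting when about eight in ten preps of each sex are intact and readable, blind recounts agree within roughly 10%, and buffer controls show no convincing red cells. Also compare a few before and after dissection to catch lost or hidden cells, and check that you can see through the cuticle equally well in both sexes.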